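Reading quickly, I would take a blank CD63 blot to mean that a preparation held no vesicles. For mouse B cells grown with interleukin-4 alone, I could easily be wrong. Their vesicles reliably show CD9 but not CD63, for reasons unknown.

I would have misread the plankton too. The symbiont Richelia is counted on filters by its orange fluorescence, but in certain diatom blooms it shines red, like its host's chloroplasts. Occupied cells look vacant, even while Richelia in neighbouring species shows up normally.

I see no common mechanism, only a common mistake, which is expecting every member of a group to wear the same badge.

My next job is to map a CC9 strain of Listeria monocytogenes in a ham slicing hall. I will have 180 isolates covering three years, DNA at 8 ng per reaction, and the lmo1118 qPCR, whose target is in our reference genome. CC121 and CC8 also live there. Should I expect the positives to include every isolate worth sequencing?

My badge is lmo1118, and the reference reassures me no more than the orange symbionts next door. Almost indistinguishable members of one CC9 clone can have or lack this gene. The positives may therefore be an incomplete set, and continuous residence could look like disappearance and return. I can't deduce the shortfall. It is often tiny, but limited evidence puts it at a tenth to a third in an affected clone.

So I will drop an isolate only when I can say what else it is. I will set Ct cutoffs using our own known positives and negatives at 8 ng, then test CC9 negatives for CC121 and CC8. Only clear, early positives leave the list. Whatever remains unassigned gets a species check and first claim on sequencing, followed by CC9 positives from a spread of places and dates. Genome-wide distance will decide the matches.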